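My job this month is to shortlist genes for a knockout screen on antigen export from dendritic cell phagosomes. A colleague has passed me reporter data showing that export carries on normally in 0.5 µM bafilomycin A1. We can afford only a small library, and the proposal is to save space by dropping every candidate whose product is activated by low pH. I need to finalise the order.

I can't discard those genes yet. A protein activated by slight acidity might still work under bafilomycin, which can leave phagosomes partly acidified. At most, we've shown that strong acidification is unnecessary.

Since labs disagree about this, I'll run a pHrodo bead time course here, using (drug − initial)/(vehicle − initial) to estimate what remains. I'll also test export with just enough ammonium chloride to hold that signal flat throughout, after confirming the reporter tolerates it. Those candidates come off the order only if export withstands both treatments in demonstrably neutralised phagosomes.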